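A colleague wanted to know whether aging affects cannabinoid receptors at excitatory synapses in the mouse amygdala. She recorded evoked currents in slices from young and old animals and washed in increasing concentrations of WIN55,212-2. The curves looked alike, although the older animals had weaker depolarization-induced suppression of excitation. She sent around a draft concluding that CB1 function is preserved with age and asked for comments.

Most people would reach for WIN first, but it cannot establish preserved function. This high-efficacy agonist can keep its EC50 and maximum despite serious CB1 impairment, probably thanks to spare receptors. She should compare both ages using 2-AG (roughly 0.1–10 µM) and the partial agonist THC (roughly 0.01–1 µM), stimulating at 0.1 Hz and adjusting concentrations for slices. Weaker inhibition by both would overturn her conclusion. Normal responses would implicate endocannabinoid supply. Findings differ among labs, so she should check whether the agonists disagree in her tissue.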